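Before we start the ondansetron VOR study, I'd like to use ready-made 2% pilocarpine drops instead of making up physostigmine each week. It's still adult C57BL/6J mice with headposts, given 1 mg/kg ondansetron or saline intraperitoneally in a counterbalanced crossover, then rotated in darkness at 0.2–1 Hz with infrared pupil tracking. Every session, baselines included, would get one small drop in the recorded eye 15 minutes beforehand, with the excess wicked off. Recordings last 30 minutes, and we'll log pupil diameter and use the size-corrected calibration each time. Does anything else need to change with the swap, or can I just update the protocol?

The drop is there to keep the pupil small enough to track in darkness. Pilocarpine does that by stimulating the iris sphincter's muscarinic receptors directly, whereas physostigmine preserves released acetylcholine. It is a standard miotic for mouse eye tracking, and a 15-minute wait followed by 30 minutes of recording fits reasonably within its action.

If ondansetron appeared to change VOR gain, could the new drop have produced that result? Pupil size affects the conversion from image displacement to eye angle, so unequal constriction could masquerade as a gain change. But you log diameter and use a size-corrected calibration each time, which covers that route, including gradual widening during a session. Ondansetron is also a selective 5-HT3 antagonist, with no appreciable muscarinic blockade expected at this dose, so there is little reason for it to undo the miosis. Pilocarpine might affect focus, but the animals have nothing to look at during rotation.

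Some systemic absorption is possible in an animal this small. However, you use one small drop and wick off the excess, and the exposure is the same in baseline, saline and ondansetron sessions. A cholinergic shift in gain would therefore appear in both arms, and counterbalancing handles order effects. A specific interaction between the drugs can't be strictly excluded, but physostigmine carried that possibility too, and it also enters the brain.

If you saw no ondansetron effect, the worry would be that poor tracking or a depressed reflex had hidden one. Tearing or inadequate constriction would be evident in the video and diameter traces, and a badly depressed reflex would show in your baselines. Neither would pass unnoticed as a convincing null. And because the study hasn't started, there are no physostigmine sessions within it to reconcile with the new ones, so a comparison of the two miotics would not help answer your question.

You can just update the protocol to 2% pilocarpine, keeping the timing, calibration and crossover as you have described them.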